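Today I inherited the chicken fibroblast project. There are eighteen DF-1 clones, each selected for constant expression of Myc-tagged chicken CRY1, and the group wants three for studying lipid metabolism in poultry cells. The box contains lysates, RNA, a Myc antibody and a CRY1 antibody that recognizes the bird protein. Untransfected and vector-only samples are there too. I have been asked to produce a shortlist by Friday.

These bands will reflect weeks of adjustment, during which added CRY1 can suppress both the native gene and the PER partners that preserve the protein. So a clone with abundant message and strong repression could show less total CRY1 than untransfected cells. I don't know whether chicken cells do this, so I'll record totals without using them even for triage.

I'll take every clone with full-length Myc signal, faint ones included, into qPCR for direct targets such as PER2. My shortlist will be those whose repression repeats and exceeds the spread among controls.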